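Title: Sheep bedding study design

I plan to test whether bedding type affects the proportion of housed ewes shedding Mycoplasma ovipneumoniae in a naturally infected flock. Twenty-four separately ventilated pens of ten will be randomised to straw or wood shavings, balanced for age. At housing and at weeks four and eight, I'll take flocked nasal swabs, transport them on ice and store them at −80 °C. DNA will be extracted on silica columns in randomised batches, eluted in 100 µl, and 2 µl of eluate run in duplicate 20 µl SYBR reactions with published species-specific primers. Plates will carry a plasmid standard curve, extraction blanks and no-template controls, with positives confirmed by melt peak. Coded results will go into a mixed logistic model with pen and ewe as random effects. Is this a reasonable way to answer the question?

Bedding is applied to whole pens, so I first want to know that pens carry the comparison. There are twelve per treatment, separate ventilation limits spread between them, and the model accounts for clustering and repeated swabs. Sampling at housing will reveal any starting imbalance. Flocked swabs, cold transport and freezing are suitable for DNA detection, while blanks and melt peaks reasonably cover contamination and nonspecific products. PCR also detects dead organisms, but it remains a fair proxy for shedding.

Next I wonder whether bedding could change the measurement itself. Ewes push their noses into it and inhale its dust, so swabs will collect different material in the two groups. Wood can contribute tannins and other phenolics, while straw and its soiled dust can contribute polysaccharides and humic substances. These can inhibit polymerase, interfere with SYBR fluorescence or reduce DNA recovery. If one bedding does this more, lightly shedding ewes in that group could test negative, mimicking a treatment effect.

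Silica purification and using only 2 µl in a 20 µl reaction both reduce that risk, perhaps to nothing important. However, some plant phenolics carry through columns, and none of the controls would reveal it. The plasmid standards and blanks contain no nasal material, duplicates share the same inhibitors, and melt peaks only verify reactions that worked. Randomised batches cannot remove a bias that arrives on the swab, and baseline samples precede any real bedding exposure.

I would run the study with one addition. Spike a fixed, modest amount of unrelated DNA into every sample at lysis and measure it in a separate reaction, comparing it with spiked blanks. Where it is delayed by more than roughly two cycles, clean up or dilute the extract and retest before accepting a negative. I'm unsure whether inhibition will prove substantial, but I'm fairly confident the check is worthwhile, because otherwise a difference in detection risks being read as a difference in shedding.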